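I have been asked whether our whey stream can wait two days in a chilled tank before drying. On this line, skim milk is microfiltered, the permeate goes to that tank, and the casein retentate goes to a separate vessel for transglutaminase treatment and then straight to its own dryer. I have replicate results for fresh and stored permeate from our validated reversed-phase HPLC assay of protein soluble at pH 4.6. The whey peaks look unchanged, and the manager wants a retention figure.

My first thought is to trace where the enzyme goes. When transglutaminase has acted on milk, whey peaks may overstate the surviving monomers, probably through overlap with cross-linked protein. If we treated the feed before filtering it, I would want electrophoresis before trusting them.

Here the permeate leaves before any enzyme is added, and nothing returns from the treatment vessel. My samples have never met transglutaminase, so its products cannot be propping up their peaks. The normal assay answers the question.

I will check the calibration and control samples, convert the α-lactalbumin and β-lactoglobulin areas to concentrations, and apply the dilution factors. For each protein, I will divide the stored concentration by the fresh concentration and multiply by 100, using the replicates to estimate a confidence interval. If that interval lies within our acceptance limits, I will tell the manager that soluble whey protein is retained over the two days. I see no need to order a second separation for this job.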